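An inhibition curve that flattens at 35% never crosses 50%. An HIV antibody giving such a curve is therefore scored as inactive against that strain under the customary half-inhibition rule, although its effect is real.

Likewise, a vaccine antigen carrying a self-assembling peptide may fail a particle-size screen yet strengthen antibody responses, for reasons still unproven. Both rules describe a typical success, and so miss successes of another kind.

**Exercise**

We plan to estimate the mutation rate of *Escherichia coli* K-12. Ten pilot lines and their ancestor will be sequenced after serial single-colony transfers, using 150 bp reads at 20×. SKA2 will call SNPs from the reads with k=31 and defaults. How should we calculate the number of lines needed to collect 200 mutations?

**Solution**

The calculation inherits a count made through a fixed filter, and filters undercount whatever barely registers. SKA2's five-copy minimum corresponds to the inhibition and size rules, and sparsely read mutations are the overlooked successes. At 20× it can hide most SNPs, so we would underestimate the rate and might grow twice the lines needed.

Correct the pilot analysis first. Run `ska cov`, inspect the fit and trough, and rebuild from the reads with that `--min-count`, probably 3. Recall should then be about 90%. Don't simply scale up the default count, because published recall is simulated and your losses may differ. Divide 200 by the new mean SNP count per line, and round up.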